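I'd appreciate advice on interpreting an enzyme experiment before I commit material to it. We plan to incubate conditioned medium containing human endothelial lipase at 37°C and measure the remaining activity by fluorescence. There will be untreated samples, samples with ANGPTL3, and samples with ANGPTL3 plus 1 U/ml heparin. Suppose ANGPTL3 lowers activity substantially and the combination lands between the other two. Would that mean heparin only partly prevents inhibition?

You couldn't tell without a fourth sample containing enzyme and heparin alone. Heparin can make the lipase lose activity faster at 37°C, so even complete protection from ANGPTL3 can look partial beside untreated enzyme.

This is known for unpurified human enzyme from HEK 293T cells with a fluorogenic readout, where 1 U/ml blocks mouse ANGPTL3 and can take roughly 40% off the half-life. Why decay speeds up is unknown. If your materials differ, treat it as a risk that the extra sample will check.

1. Release the enzyme with 0.1 U/ml heparin and dilute it so that all samples carry over 0.008 U/ml. That preserves the response to ANGPTL3.
2. Keep it cool while you prepare four conditions: untreated, ANGPTL3, added heparin, and both.
3. Incubate all four for 30 minutes at 37°C, then measure activity.
4. Calculate inhibition without added heparin as 1 − (ANGPTL3 / untreated).
5. Calculate inhibition with added heparin as 1 − (both / heparin alone).
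6. If you want to attribute the shortfall to decay, also read enzyme with vehicle or heparin at 0, 15 and 30 minutes. Spike one 30-minute vehicle aliquot with heparin immediately before reading. A difference that builds only during incubation indicates faster decay. An instant drop suggests direct inhibition or interference with detection, in which case you should equalize heparin and try a different substrate.

Provided step 4 shows clear inhibition, let step 5 decide. If the combination is reproducibly below heparin alone, report that some inhibition remains. If the two agree within your assay's precision, conclude that heparin blocked detectable inhibition, even if both sit below the untreated sample.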